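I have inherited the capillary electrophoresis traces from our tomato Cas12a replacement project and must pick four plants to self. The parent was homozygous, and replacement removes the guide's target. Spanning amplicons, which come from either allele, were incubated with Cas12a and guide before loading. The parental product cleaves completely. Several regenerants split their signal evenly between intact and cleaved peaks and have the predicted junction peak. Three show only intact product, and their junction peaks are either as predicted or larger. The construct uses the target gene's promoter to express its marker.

An even split with a neat junction can arise when donor copies recombine and land elsewhere while the target is only partly mutated. Edited tissue outside the germline can look the same. Wholly intact product probably reflects strong, early cutting, which favors heritable replacement. I will therefore self all three uncleaved plants, plus one half-cleaved plant. The larger junctions stay, since true targeting can involve end joining on one side. Support for this ranking is slim, and mutation alone can block cleavage, so I will look for replacement homozygotes among about twelve seedlings each.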